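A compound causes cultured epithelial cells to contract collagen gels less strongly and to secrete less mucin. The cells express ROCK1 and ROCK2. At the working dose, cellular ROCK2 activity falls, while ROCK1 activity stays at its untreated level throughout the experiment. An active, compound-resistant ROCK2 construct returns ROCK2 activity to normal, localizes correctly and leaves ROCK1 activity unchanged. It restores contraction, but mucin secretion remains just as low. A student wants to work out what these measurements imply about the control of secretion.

We can derive the interpretation by following what each manipulation changes.

1. Describe the output. Let a and b be the activities of ROCK1 and ROCK2, each scaled to 1 in untreated cells. Write secretion as S = f(a, b) + d, where f describes its dependence on the family and d is any effect of the compound through another route. Untreated cells give f(1, 1).

2. Add the compound. The activities become a′ and b′, so secretion becomes f(a′, b′) + d.

3. Add the construct. It returns only ROCK2 activity to 1, giving f(a′, 1) + d.

4. Subtract the untreated value. The change remaining after rescue is R = [f(a′, 1) − f(1, 1)] + d.

5. Consider the bracketed term. If a treatment inhibited both isoforms, this term could account for the whole remainder. ROCK2 might govern contraction while ROCK1 governed secretion, and restored contraction would say nothing about that possibility. We would then need to knock down each isoform separately and test any shared upstream regulator before proposing another pathway.

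6. Insert the measured activity. Here the compound leaves ROCK1 unchanged, so a′ = 1. The bracket becomes f(1, 1) − f(1, 1), which is zero whatever form f takes. Therefore R = d.

7. Estimate the remainder. In each independent experiment, subtract secretion in untreated control cells from secretion in treated cells carrying the construct. Report the mean difference and its confidence interval.

The ordinary reading therefore holds. Loss of ROCK2 activity explains the weaker contraction, while a clear remaining secretion deficit most likely reflects an action outside the ROCK family. The student can draw two branches without first running isoform knockdowns, because no inhibited relative was left unrestored. The derivation does not identify the second target, so that branch should remain unnamed.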